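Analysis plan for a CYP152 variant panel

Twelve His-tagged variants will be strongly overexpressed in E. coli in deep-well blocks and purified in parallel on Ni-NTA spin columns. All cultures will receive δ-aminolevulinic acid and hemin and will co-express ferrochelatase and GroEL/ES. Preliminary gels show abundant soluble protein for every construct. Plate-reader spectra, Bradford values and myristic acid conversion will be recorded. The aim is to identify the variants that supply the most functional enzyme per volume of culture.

Every lysate will be incubated with hemin before purification. Culture supplements can leave around half of an overexpressed CYP152 as apoprotein, so going directly to the columns would understate the functional enzyme obtainable. Loading after lysis is expected to give about 75% occupancy and 1.5 times as much holoenzyme.

1. Cells will be lysed in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole, pH 8.0, and centrifuged.
2. Polyethylenimine will be added to 0.1% (v/v), and the precipitated nucleic acids will be spun out.
3. Total protein will be measured in each supernatant, and an aliquot will be reserved for purification without treatment.
4. Hemin in mg will be calculated as 0.02 × protein concentration (mg/mL) × volume (mL). Thus, 2 mL at 10 mg/mL receives 0.4 mg.
5. The hemin will be added and the lysates incubated for 16 hours. Following general practice, it will be freshly dissolved in dilute NaOH and added slowly, with a pH check and gentle mixing at 4 °C in darkness.
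6. Samples will be centrifuged and the precipitates discarded.
7. Supernatants will be bound to Ni-NTA, washed with 50 mM imidazole and eluted with 250 mM. Eluates will be desalted into 50 mM sodium phosphate and 300 mM NaCl, pH 7.5. These steps remove excess hemin, and no second incubation is planned.

Occupancy will be reported as moles of heme, from the pyridine hemochromagen assay, divided by moles of enzyme, from Bradford. Spectra should show a Soret peak near 415-416 nm and bands near 536 and 571 nm. Because nonspecifically bound hemin inflates occupancy, each variant will also be checked for a fatty acid-induced shift toward 390 nm and for turnover per heme.

The dose and duration have not been optimized, and variants may respond differently. Occupancy and total activity will therefore be compared with the untreated aliquots before variants are ranked by activity recovered per culture volume.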